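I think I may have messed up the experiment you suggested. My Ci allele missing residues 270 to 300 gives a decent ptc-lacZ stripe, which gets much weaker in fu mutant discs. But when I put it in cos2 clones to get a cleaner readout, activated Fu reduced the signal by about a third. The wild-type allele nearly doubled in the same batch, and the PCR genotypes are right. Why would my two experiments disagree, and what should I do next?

I doubt you messed up, since the wild-type control worked and the genotypes are right. Both results could be true, and my best bet is that removing Cos2 changed the response. Your deletion takes out the Fu sites S286 and T294. Without Cos2, activated Fu still stimulates intact Ci, but fails to stimulate, and often inhibits, Ci missing a cluster of sites. Cos2 probably helps Fu work through the remaining sites, though why activity actually falls is unclear. The weaker stripe in fu discs shows that your allele still responds to Fu when Cos2 is present.

The next possibility is overactivation. Very high Ci activity induces Engrailed in anterior cells, which represses ci and ptc, and your deletion lies close to the Su(fu) binding region, so it may already be partly released from inhibition. Fu could also speed the protein's destruction, since active Ci induces Hib/Rdx, which degrades it.

Start with the images you have. Compare the deletion with wild type in clones without Fu, since a high starting level leaves little room to rise. Use only anterior pouch clones away from the border, and check that the drop holds across discs in the background-subtracted values as well as the ratios.

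The key experiment is both alleles with and without activated Fu in smo clones, which keep Cos2, alongside smo cos2 clones. I'd expect the deletion to rise in the first and stay flat or fall in the second. Stain for Engrailed (4D9) and full-length Ci (2A1) in about ten discs each. Use late third instar larvae of matched age, and identify anterior clones by position and surrounding Ci, since those with Engrailed can look posterior. Ectopic Engrailed where ptc-lacZ falls would support overactivation. Lower Ci without Engrailed would point to turnover, which you could test with rdx RNAi.

If it is overactivation, bring the assay back into range with one copy of the allele over a ci null, if you now use two, or weaker Fu expression at 18 to 20°C. Otherwise, use smo clones as your main readout. The deletion removes more than those two sites, so test an S286A/T294A allele before attributing the drop to them.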